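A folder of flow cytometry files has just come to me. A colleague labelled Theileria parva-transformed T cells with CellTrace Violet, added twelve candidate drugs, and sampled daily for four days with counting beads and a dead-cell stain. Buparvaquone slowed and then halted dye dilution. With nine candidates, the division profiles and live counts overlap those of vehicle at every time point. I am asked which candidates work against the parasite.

Dye dilution, bead counts and dead-cell staining all describe the T cell, so their agreement leaves the parasite unmeasured. Division can carry on normally for days even when a drug cuts parasite load roughly as far as buparvaquone does. A time course therefore has the same blind spot as a single viability reading, and those nine candidates remain undetermined.

I will request cytospins of all twelve after 48 hours at 10 µM, with vehicle and 50 ng/mL buparvaquone alongside. Using DAPI, H3K18me1 staining and a schizont surface antibody, I can count parasite nuclei within each T cell. I want at least 50 cells per condition in each of three experiments.

Next I will plot 1 − (treated nuclei per cell / vehicle nuclei per cell) against relative host count. A fall in parasite count exceeding three vehicle standard deviations makes a hit, even with perfect division. Hits that also reduce T cell numbers need testing on uninfected cells.

The evidence for this uncoupling is limited to one chemical family in culture, so I will recheck any example at lower doses and in a second infected line.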